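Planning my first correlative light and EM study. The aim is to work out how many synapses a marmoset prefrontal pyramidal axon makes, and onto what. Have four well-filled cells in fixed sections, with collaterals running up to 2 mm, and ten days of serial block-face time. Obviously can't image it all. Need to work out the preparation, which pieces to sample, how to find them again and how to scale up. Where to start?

Start by reconstructing all four axons and mapping their boutons by light microscopy. Then use EM to measure synapses per bouton and identify targets. I'm assuming biocytin fills.

1. Trace before heavy metal staining turns the sections opaque. Record length, branch order, layer, cut ends and your size threshold for boutons, and photograph the surrounding vessels.
2. Pilot the preparation on spare filled tissue. Use freeze-thaw instead of Triton, keep the DAB light enough to see vesicles, and postfix in 2.5% glutaraldehyde. Follow with reduced osmium, thiocarbohydrazide, osmium, uranyl acetate and lead aspartate, then flat-embed in hard Durcupan.
3. Divide each arbor into local clusters, distant clusters and the straight segments linking them, by layer if numbers allow. On superficial pyramidal axons in cat V1, nearly all cluster boutons form synapses, but only about half of linking swellings do, as the rest hold mitochondria without vesicles. Marmoset may differ, so calibrate each compartment separately. Choose segments systematically from a random start, since picking attractive boutons biases the count. Aim for three or four 40 to 50 µm stretches per cell, at least one per compartment.
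4. Relocate them using vessels, an asymmetric trim and, if available, micro-CT. Confirm each position on low-magnification block-face images.
5. Begin around 2 kV, with 6 to 8 nm pixels and 50 nm cuts. A 50 × 20 × 20 µm volume at 7 nm and 2 µs dwell takes about five hours, plus cutting. Allow two days for setup, six for imaging and two for failures.
6. Count every synapse, including those between swellings. Follow each target far enough to identify spine, shaft or soma, and whether the dendrite is spiny.
7. Multiply each compartment's total bouton count by its EM synapses per light-identified bouton, keeping nonsynaptic swellings in the denominator, then sum. This sidesteps shrinkage corrections. Report cells separately, treating truncated arbors as minimum counts.

Expect perhaps 40 to 80 synapses, giving pooled target proportions to within roughly 10 to 15 percentage points at best. If targets matter most, add serial-section TEM of individual boutons, which also allows GABA immunogold on conventionally prepared tissue. Take one spare segment through the whole process before committing a good cell.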